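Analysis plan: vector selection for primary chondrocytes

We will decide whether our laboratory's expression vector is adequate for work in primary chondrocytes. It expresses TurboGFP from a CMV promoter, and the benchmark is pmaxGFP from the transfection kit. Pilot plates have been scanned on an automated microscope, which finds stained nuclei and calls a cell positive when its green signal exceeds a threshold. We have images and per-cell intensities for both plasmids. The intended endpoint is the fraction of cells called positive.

The primary comparison will use plasmids carrying an identical reporter, so the pilot plates will not decide the ranking. TurboGFP is a nonaggregating relative of the GFP in pmaxGFP, but it gives dimmer cells and fewer scored positives. An imaging threshold loses dim cells in autofluorescence just as a cytometer gate does, so the benchmark could win with no advantage in its backbone.

1. We will move our TurboGFP insert, including its translation start context, into the pmaxGFP backbone in place of the original reporter. Our vector is A, this new plasmid is B, and unmodified pmaxGFP is C.
2. All three will remain monocistronic, because position in a bicistronic message also changes expression.
3. Chondrocytes will receive equimolar amounts of each plasmid, and wells given a nonfluorescent plasmid will set the threshold. Exposure and segmentation settings will be fixed. We will repeat on separate days, since reagent, passaging and density can shift results about twofold.
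4. Within each day, we will calculate A/B, the vector effect, and B/C, the reporter effect, for both positive fraction and intensity. The pilot supplies only their product, A/C = (A/B) × (B/C).
5. If A matches B and both fall below C, we will assign the gap to the reporter insert and keep our vector. If A falls below B, we will test its promoter and intron first.
6. We will inspect intensity histograms for overlap with the negative wells, which would make the count sensitive to brightness. Any claim about delivery will require a separate uptake assay, such as plasmid qPCR on isolated nuclei.

Evidence on the size of the reporter effect is limited, and stable aggregates are only a possible explanation for it. We will therefore use our measured B/C and apply no assumed correction.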